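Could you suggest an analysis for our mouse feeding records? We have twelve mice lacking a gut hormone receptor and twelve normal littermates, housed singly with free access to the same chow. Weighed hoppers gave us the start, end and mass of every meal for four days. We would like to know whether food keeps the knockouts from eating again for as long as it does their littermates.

Records like these arise as mice eat on top of undigested food, so meal size poorly reflects fullness. Reconstruct fullness from zero after a long pause: after each meal, x = max(0, √x_previous − k × gap/2)² + grams, where gap is the preceding pause. Use one k, chosen to predict held-out littermate intervals. Regress each following interval on x, genotype and their interaction, with mouse as a random effect, separating light from dark. Slopes estimate delay per gram, and intercepts estimate baseline waiting. Support in mice is exploratory, so check the line against a moving average.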